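Dear student,

Five minutes of shaking with tiny ceramic beads can decide whether RNA from sputum comes out clean. Without it, bacterial DNA survives a column meant to remove it, probably because tough bacteria stay closed in a buffer designed for human cells. Any sound treatment can look ineffective when its target is sealed away. Now consider your plan.

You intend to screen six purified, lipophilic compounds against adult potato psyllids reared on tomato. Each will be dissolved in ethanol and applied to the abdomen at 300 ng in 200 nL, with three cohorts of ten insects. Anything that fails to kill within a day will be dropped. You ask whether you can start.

The cuticle encloses your target as the bacterial wall encloses that DNA, so you could drop a good compound that never got in. Beads have no equivalent for you, since a contact test needs an unbroken insect.

In Asian citrus psyllids, fully dissolved VU041 can seem inactive until a trace of nonionic surfactant is present, probably to aid spreading and uptake. For your species and compounds, this is only a suspicion. Prepare every dose and its control in ethanol containing 0.01% Tween-80, and pilot them beside a matching ethanol-only set. Vehicle deaths should stay under 10%. Killing that appears only with Tween would show that formulation was limiting, so make this comparison before raising doses or changing solvent.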